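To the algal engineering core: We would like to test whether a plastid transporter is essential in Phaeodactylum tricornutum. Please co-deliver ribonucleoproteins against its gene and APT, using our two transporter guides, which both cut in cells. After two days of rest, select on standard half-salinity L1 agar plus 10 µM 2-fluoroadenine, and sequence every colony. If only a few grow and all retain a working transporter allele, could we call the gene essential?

Reply: Inactive guides would ordinarily be our first concern, but yours are known to cut in cells.

The difficulty is that you would be arguing from absence among cells that have passed through a selection. When the medium recovers newly edited cells inefficiently, the sample shrinks, and a perfectly viable class can be missed by chance. Understanding how the drug acts is no assurance that recovery will be good.

Your agar contains no adenine, which lowers the yield of APT knockouts. Only some of those will have both transporter alleles disrupted, so a few colonies could easily include none. You might then label a dispensable gene essential.

We propose adding adenine at 5 mg/L, or 37 µM, while keeping 2-fluoroadenine at 10 µM. You may object that it is toxic to the parent strain and that the knockouts have lost its salvage enzyme. Both points are true, but recovery is substantially better with it and selection still holds. The explanation is unknown. We would also run a guide-free control, which should be clear, and an APT-only transformation to establish the baseline yield. Persistent absence of transporter nulls among many edited clones would then justify a rescue experiment, and we would obtain those clones on the adenine-supplemented plates.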